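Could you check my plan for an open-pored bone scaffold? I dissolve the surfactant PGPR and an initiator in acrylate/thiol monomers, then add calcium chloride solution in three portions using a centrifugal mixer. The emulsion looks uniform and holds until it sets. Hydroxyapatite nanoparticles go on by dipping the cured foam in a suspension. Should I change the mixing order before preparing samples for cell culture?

Keep your order and your mixer. Timing becomes a concern when particles and a little surfactant stabilize an emulsion together. Premixing can then destabilize it, while adding surfactant last can leave closed pores, so one shakes in monomer-diluted surfactant just ahead of the final water. That remedy has a mixed record and needs checking wherever it is used.

Your hydroxyapatite arrives after curing, so it never meets the liquid emulsion. Dissolve the PGPR at the start, emulsify, cure and dip as planned. Confirm open pores on a fractured sample by electron microscopy.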